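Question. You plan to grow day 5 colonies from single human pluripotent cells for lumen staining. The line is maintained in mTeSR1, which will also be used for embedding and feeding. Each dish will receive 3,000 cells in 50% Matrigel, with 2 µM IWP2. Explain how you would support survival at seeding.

Model answer. Lone cells depend heavily on their medium, and an omission from it can pass for an inability to grow. Likewise, stretched mouse muscle raises protein synthesis in complete medium but not detectably in simple buffer, possibly for lack of nutrients.

Sparse embedded cells in Essential 8 can die despite Y-27632, and adding 1% albumin can give survival comparable to CloneR. Findings differ among laboratories, so Essential 8 users should check this.

That shortfall requires an albumin-free medium, and mTeSR1 already contains albumin. I would therefore add the usual 10 µM Y-27632, keep the IWP2, let the gel set at 37°C for 30–60 minutes, and cover it with the same medium.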